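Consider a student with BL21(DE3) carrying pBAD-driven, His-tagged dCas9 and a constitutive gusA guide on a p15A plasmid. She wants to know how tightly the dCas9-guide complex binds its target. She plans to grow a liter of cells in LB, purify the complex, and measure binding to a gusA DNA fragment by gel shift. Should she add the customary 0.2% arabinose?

She should induce as usual. Arabinose causes trouble in this strain when guides are scored by cellular GusA activity. At 0.2%, it lowers that activity even without a guide, and the best guides silence well uninduced, so such screens are run without it.

Here the measurement uses purified material. The culture's only job is to supply the complex, and its GusA activity never enters the result. Robust dCas9 production requires arabinose, so withholding it would simply sacrifice yield.

The procedure is the ordinary one for pBAD expression. Grow the cells in selective LB to mid-exponential phase, save an uninduced sample, and add 10 mL of 20% L-arabinose per liter. Continue incubation at the time and temperature normally used for the protein. Compare samples from before and after induction on a gel or blot, then harvest, lyse and purify through the tag. For the binding measurement, titrate the recovered complex against a fixed amount of DNA. The preparative culture should receive the full 0.2%.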